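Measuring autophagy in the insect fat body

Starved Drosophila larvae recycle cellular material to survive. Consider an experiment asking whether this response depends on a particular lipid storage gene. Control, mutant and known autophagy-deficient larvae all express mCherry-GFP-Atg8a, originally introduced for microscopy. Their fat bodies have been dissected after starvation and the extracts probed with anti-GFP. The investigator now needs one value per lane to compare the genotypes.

Identify the product before quantifying it. Tandem reporters can lose their Atg8 portion and persist as two linked fluorophores, as can happen in NH4Cl-treated Dictyostelium. Measuring only free GFP would then miss the cleavage and any defect in it.

Flies may process the reporter differently, so examine 20–100 kDa for fragments that decline in the autophagy-deficient larvae. A band near 54 kDa recognised by both GFP and mCherry antibodies counts as product if it passes this test, as does free GFP. Using background-corrected anti-GFP signals, compare product / (product + full-length reporter).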